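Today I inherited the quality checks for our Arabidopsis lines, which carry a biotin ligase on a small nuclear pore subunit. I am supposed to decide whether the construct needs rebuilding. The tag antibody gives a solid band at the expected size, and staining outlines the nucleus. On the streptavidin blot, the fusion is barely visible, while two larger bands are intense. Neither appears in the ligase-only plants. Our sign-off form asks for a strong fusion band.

The telling detail is that other proteins are well labeled while the plainly expressed fusion is faint. An inactive enzyme would not produce those extra bands. Since signal scales roughly with nearby amount × proximity × capacity to take up biotin, my bait may simply be a poor substrate. The form could make me reject a working line.

I will keep the construct and check whether any nearby ligase has labeled this subunit well. Next I will identify the larger bands by realigning antibody and streptavidin strips from a single broad blot, looking also at the untagged subunit's position.

Then I will tag one identified neighbor. If it labels other pore proteins but largely skips my subunit, both directions will point to poor acceptance. If it labels the untagged subunit well, I need to reconsider tag placement and abundance in our line.

I cannot assume that this plant protein behaves like poor substrates in other organisms, so that check matters. Meanwhile, I will base sign-off on correct localization and specific neighbor labeling.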